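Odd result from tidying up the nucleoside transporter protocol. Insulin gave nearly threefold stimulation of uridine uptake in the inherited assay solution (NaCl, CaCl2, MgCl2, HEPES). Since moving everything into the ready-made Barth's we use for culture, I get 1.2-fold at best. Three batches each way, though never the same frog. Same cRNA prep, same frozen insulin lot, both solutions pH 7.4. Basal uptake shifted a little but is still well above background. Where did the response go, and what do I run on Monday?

My best bet is potassium. Your inherited solution has none, whereas Barth's has about 1 mM. Removing potassium strengthens responses through the oocyte's own insulin receptor, so ordinary buffers can hide a severalfold effect. That probably reflects stronger signalling, though zero potassium also stops the Na/K pump and changes membrane potential and intracellular sodium. Next come Barth's other differences, chiefly bicarbonate, divalent levels and any culture supplements. Frog variation remains possible because you have never compared the buffers within a batch.

On Monday, split one frog's oocytes among these solutions, each with and without insulin:

1. Use the inherited solution to confirm that this batch responds.
2. Use the ready-made Barth's to reproduce the loss.
3. Add 1 mM KCl to the inherited solution to see whether potassium alone suppresses the response.
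4. Make Barth's with NaCl replacing KCl to see whether the response returns.
5. Add KCl back to that homemade Barth's to control for anything peculiar to the bottle.

Use about ten oocytes per group, with water-injected controls in each solution. Culture them all in Barth's as usual, then rinse three times in the test solution, since carried-over potassium would blur the comparison. Keep equilibration, insulin and uptake times identical, and measure pH and osmolality on the day. Compare the absolute increase in background-subtracted uptake as well as fold stimulation, because potassium can shift basal transport and a higher baseline shrinks the ratio.

If 1 and 4 respond and the others don't, it's potassium. If only 1 and 3 respond, add bicarbonate to the inherited solution next, then match the calcium and magnesium. If only 2 fails, check the bottle's supplements and age. If all five behave alike, suspect the frogs, and try fresh insulin if none responds. Freeze a few unlabelled oocytes per condition so that phospho-Akt can later separate lost signalling from altered transport.

Confirm on two more frogs. Meanwhile, culture in Barth's and use the inherited solution for both insulin treatment and uptake. If the effect does need zero potassium, report that, since it shows a capacity to respond without establishing the size of the effect in vivo.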